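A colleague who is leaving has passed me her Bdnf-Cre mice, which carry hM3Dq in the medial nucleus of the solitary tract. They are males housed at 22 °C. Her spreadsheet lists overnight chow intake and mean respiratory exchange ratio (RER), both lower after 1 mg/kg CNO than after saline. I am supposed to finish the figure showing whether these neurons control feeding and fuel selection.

A quick figure from this spreadsheet could label general metabolic suppression as appetite control. At 1 mg/kg, these neurons can take a mouse close to torpor, exaggerating the falls in both eating and RER. Overnight means could conceal the episode, and virus controls would look perfectly normal.

I will rebuild the figure around a gentler dose. The mice get three acclimation days and three baseline days, then sessions with vehicle or CNO at 0.03, 0.1, 0.3 and 1 mg/kg. I will take thermal images before dosing and 2 and 24 hours later. For every hour, I will calculate expenditure in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000, using gas rates in ml/h.

The main panels will use the lowest effective dose at which neither temperature nor expenditure drops. I expect roughly 0.03 mg/kg, but our receptor expression could shift that. A daytime repeat, with chow withdrawn an hour beforehand, will test whether RER falls independently of eating. Her data belong in a separate panel, marked as not excluding torpor-like suppression.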